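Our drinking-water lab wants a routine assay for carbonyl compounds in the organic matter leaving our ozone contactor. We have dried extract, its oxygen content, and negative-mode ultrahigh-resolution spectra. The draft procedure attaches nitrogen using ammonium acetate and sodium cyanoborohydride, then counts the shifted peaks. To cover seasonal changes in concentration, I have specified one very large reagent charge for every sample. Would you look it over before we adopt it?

Replace the fixed charge with a measured ratio. A large excess offers no guaranteed plateau: overshooting about fivefold can cost half the nitrogen-containing signal, so your most dilute samples could seem misleadingly low in carbonyls.

Weigh 2 mg portions and calculate oxygen millimoles as 2 × oxygen mass fraction / 16. Prepare replicates at 0/0, 2/0.4, 10/2 and 50/10 equivalents of ammonium acetate/cyanoborohydride. Use 1 mL anhydrous methanol under argon, and give the ammonium a 30-minute head start. Allow 48 hours at room temperature, then evaporate. Acidification to pH 2 can release hydrogen cyanide, so do it in a hood before solid-phase extraction.

Adopt the ratio giving the highest nitrogen-containing signal and extracted nitrogen, and confirm that nearly all new formulas contain nitrogen. Support for any particular optimum is limited, so recheck when your source water changes.

Keep reaction time fixed, since longer stirring raises conversion but sacrifices carbon recovery. Count 1.0316 Da shifts against the controls. Ozone also produces aldehydes, so report a lower bound for aldehydes and ketones together.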